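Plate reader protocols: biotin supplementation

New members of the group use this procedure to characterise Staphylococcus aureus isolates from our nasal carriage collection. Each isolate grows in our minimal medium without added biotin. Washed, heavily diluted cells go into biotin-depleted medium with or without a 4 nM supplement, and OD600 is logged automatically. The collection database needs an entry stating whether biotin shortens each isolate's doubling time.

1. Use 30°C if you have only one run. Cells that make biotin may gain nothing from it at 37°C, yet grow about half again as fast with it at 30°C.
2. Allow about 40 hours, because unsupplemented cells grow slowly.
3. Calculate doubling time as ln2 divided by the exponential-phase slope of ln(blank-corrected OD) against time. Record the temperature and medium, since the answer depends on conditions.
4. Check another temperature before entering "no benefit". Findings are mixed across labs, and your isolate may differ.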